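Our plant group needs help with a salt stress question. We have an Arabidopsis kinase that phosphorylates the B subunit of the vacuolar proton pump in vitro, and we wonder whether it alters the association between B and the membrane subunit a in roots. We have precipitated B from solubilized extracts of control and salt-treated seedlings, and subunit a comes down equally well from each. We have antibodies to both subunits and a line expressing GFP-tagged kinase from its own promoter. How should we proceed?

A co-immunoprecipitation reports the average state of whatever the bait collects. Roots are full of proton pumps, and your kinase probably sits on very few. With B as bait, any change in those few is scaled down by their share of the total, easily to less than ordinary blot variation.

Capture the kinase through its GFP tag, so that the pumps you examine are the ones it holds. Grow enough roots for milligrams of protein per treatment, and include untagged plants to measure background. Test detergents first, since the membrane must dissolve while the interaction survives.

Probe eluates and inputs for GFP, B and a. Work out a/B and B/kinase with and without salt. A decrease in a/B alone points to a different subunit composition, while equal losses of a and B point to reduced docking. Run your B pulldown in parallel to see whether the effect is restricted to bound pumps.

The approach rests on limited work in mammalian cells, so confirm in a pilot that you can reproducibly recover B above background before scaling up.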